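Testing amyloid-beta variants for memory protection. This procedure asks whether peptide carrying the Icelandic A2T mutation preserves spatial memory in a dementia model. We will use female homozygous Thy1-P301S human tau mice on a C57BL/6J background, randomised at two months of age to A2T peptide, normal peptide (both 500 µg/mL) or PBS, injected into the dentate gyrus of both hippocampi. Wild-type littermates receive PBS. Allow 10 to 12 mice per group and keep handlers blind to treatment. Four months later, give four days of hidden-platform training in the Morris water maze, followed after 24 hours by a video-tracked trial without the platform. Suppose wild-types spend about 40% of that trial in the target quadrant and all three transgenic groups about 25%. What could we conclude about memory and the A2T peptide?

I'll start with the clock. Injection at two months plus four months' wait puts testing at six months. Homozygous Thy1-P301S mice express mutant tau heavily in the brainstem and spinal cord, with motor deficits from roughly three to four months and severe hindlimb weakness by five to six. Their ability to swim is therefore running out before training starts, and some may already have reached humane endpoints.

Could that explain the whole gap? A healthy mouse swims roughly 20 cm/s, covering about 12 m in a minute. A weak one managing perhaps 5 to 10 cm/s covers 3 to 6 m, with floating and poor steering. Mild slowing would leave quadrant preference interpretable, but paraparesis also disrupts training, because the mouse rarely reaches the platform unaided. A few microlitres of peptide in the hippocampus, roughly a microgram or two, is unlikely to rescue spinal motor neurons, so all three groups would share this handicap.

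I also notice that 25% is chance in a four-quadrant pool. The readout has hit its floor, so a mouse with protected memory that cannot search could score the same as one with no memory. The PBS-treated wild-types show that the maze works for healthy animals, but cannot separate these explanations.

I would conclude only that the transgenics failed the task, most likely with a major contribution from motor disease. The result establishes neither a memory deficit nor a failure of A2T to protect memory. I would check any existing tracks for speed and floating, and avoid swimming these mice at six months. Instead I would test at about three months, injecting earlier if necessary and confirming normal swim speed, visible-platform performance and a measurable memory deficit in PBS transgenics. If the four-month interval matters, I would use a slower tau model that remains mobile.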